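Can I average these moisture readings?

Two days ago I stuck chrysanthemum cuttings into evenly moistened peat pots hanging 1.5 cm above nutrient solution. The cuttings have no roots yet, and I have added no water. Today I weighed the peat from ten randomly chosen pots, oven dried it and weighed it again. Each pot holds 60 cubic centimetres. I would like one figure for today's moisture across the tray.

Yes, an average is suitable. Suspended pots need splitting into groups when some have roots clinging together down to the solution, because those bundles can wick peat to roughly 70% water or more while other pots dry. Your cuttings have no roots, so nothing bridges the gap.

Calculate each pot's percent water by volume as 100 × grams lost on drying / 60. Then report the mean and standard deviation of your ten values, and say that they describe unrooted cuttings two days after sticking.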